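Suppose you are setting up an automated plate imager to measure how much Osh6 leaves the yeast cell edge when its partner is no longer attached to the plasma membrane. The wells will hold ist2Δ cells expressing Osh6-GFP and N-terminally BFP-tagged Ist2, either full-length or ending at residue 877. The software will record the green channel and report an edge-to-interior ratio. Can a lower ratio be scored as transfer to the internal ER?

The ratio alone cannot show that. This truncation can mislocalize and look aggregated, so a lower ratio could mean that working Ist2 has been lost. Labs get different results, so add the blue channel and an ER marker, and image several transformants beside full-length Ist2. Look for even ER signal that includes the nuclear ring. If it is clumped, faint or elsewhere, first try another tag or cut point, both untested, and image again. Score transfer only once the construct is evenly spread, intact and recruiting Osh6.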